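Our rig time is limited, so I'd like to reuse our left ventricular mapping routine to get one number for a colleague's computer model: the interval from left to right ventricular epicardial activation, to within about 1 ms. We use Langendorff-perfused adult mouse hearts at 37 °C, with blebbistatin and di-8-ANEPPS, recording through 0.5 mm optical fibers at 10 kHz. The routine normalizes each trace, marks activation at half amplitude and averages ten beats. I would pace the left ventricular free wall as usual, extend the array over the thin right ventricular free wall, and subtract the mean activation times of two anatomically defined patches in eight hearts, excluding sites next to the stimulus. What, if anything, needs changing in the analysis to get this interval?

I need surface activation times, but I record fluorescence from a volume. Sampling every 0.1 ms is ample, and blebbistatin deals with motion. At roughly 0.5 mm/ms, a wave crosses one fiber's field in about 1 ms, but that blur is roughly symmetric and should barely move the midpoint. Stimulus latency cancels in the subtraction.

Where does the light come from, though? Perfused dye stains the whole heart, and fluorescence returns from depths of several hundred micrometers or more. On the left, that mostly means one continuous wall. The right free wall is only about 0.3 to 0.5 mm thick, so some light can cross it and the narrow cavity and excite the septum. My right ventricular trace could therefore contain two separately activated tissues.

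That would be harmless if they fired together. With left free wall pacing, however, the septum could lead by several milliseconds, giving a shoulder or a two-step upstroke. Half amplitude would then depend on their relative brightness, landing early on the free wall's rise, between the steps, or on the septal rise. Normalizing keeps that mixture, and averaging beats or hearts keeps its bias. The left patch has no matching error to cancel it, so I could miss by more than 1 ms.

Simply taking the steepest slope could also select the septum. I need to identify the free wall component, which should continue the epicardial wave across neighboring fibers.

I'll keep the acquisition and patch subtraction but replace the half-amplitude rule. I'll inspect stimulus-aligned, averaged upstrokes and their derivatives, separate any double components, and time both patches at the steepest rise of the free wall component. Because merged components can look like one smooth upstroke, I'll check the interval against surface electrodes at both patches in the first heart before running the other seven.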